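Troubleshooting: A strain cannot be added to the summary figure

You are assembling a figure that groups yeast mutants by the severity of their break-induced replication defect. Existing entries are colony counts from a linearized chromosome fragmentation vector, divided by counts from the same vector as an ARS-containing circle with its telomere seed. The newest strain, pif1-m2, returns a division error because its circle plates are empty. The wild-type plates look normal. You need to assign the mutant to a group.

Likely cause: A seed-bearing circle can fail in pif1-m2 even though it requires no repair. Empty plates therefore establish neither poor competence nor a repair defect. Do not substitute a count of one or rely on heavier plating, since a depressed denominator could place the mutant in too mild a group.

Check: Transform both strains with the old circle and a CEN/ARS plasmid that has the same marker but no telomeric sequence. If both plasmids fail, examine competence and selection. If only the old circle fails, and only in the mutant, suspect incompatibility. The evidence covers one vector in S288C, and confirming the seed's role requires testing that backbone without it.

Fix: Give portions of each competent preparation 100 ng of linear vector or seed-free plasmid. Correct the counts for the fractions plated, then divide linear by seed-free. Repeat in at least three independent experiments, including wild type and every mutant that will be compared directly.

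Rebuild the figure from these values. A control that transforms better lowers all ratios, so placing a new pif1-m2 value among old entries could exaggerate its defect.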